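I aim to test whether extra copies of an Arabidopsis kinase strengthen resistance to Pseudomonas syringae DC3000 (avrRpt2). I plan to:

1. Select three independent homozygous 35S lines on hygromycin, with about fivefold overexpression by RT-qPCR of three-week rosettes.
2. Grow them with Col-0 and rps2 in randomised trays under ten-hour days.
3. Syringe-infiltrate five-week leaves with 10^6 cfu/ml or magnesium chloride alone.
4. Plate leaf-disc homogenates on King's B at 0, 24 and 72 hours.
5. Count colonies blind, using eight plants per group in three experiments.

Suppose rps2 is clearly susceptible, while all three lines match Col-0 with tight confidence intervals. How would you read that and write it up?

Clear susceptibility in rps2 would show that the bacteria were virulent and that Col-0 recognised AvrRpt2. Three independent lines make an insertion-site accident unlikely, time-zero counts check delivery, and tight intervals argue against a sizeable effect hidden by noise. I would therefore believe that bacterial growth was similar in these plants.

One limit is that RPS2 already restricts this strain strongly, and rps2 demonstrates only that you can detect lost resistance. However, avirulent bacteria usually still multiply somewhat at this dose, and your time course will show whether Col-0 left room for improvement. If its counts rise appreciably, a ceiling becomes less worrying.

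The harder question is whether the lines actually had more kinase than Col-0 when it mattered. Your fivefold figure comes from uninfected three-week rosettes, whereas resistance is measured in infected five-week leaves. A 35S transgene can become silenced as plants age, and seedling hygromycin resistance does not exclude that, although silencing in all three lines is less likely. More importantly, many defence kinases are induced by infection. As a rough illustration, if the native gene contributes one unit and the transgene four, twentyfold native induction turns five against one into twenty-four against twenty. That would affect all three lines alike, so their agreement offers no protection. Results differ between labs, however, on whether and how infection changes overexpression in 35S lines.

Before writing it up, I would add one check: measure total kinase transcript in five-week leaves of Col-0 and all three lines, at infiltration and roughly 6 and 24 hours after mock or bacterial treatment. If the excess persists, report with reasonable confidence that transcript overexpression did not measurably strengthen RPS2-mediated restriction under these conditions, giving the largest effect your intervals allow. If it disappears, the experiment risks not having tested the hypothesis, and you can say only that these lines behaved like Col-0.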